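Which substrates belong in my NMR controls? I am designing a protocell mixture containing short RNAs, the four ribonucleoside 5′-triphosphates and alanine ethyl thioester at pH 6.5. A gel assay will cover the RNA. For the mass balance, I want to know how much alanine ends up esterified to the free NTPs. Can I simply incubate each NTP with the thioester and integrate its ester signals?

Using a 5′-phosphorylated nucleotide is the usual choice, and it misleads when that nucleotide stands in for RNA's 3′ end. Under these conditions, such nucleotides give much less ester than plain nucleosides, while RNA's terminal diol reacts well. Reports vary between labs, so anyone modelling RNA should check a nucleoside against 5′-AMP and a short duplex.

Your question, however, concerns the free NTPs themselves. Their modest reactivity is exactly what belongs in your mass balance, and substituting nucleosides would inflate it. Incubate each NTP and integrate as planned.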